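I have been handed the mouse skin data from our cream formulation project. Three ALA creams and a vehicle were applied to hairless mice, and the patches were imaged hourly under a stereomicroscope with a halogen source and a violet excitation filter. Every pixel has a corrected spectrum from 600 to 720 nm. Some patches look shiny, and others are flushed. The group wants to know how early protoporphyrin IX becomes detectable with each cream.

My instinct is to subtract a falling skin background, but that assumes autofluorescence is all there is. A halogen bulb emits plenty of red, and whatever gets past the filter will reflect off those shiny patches. Some backgrounds could run uphill. If I forbid that, I get larger errors and probably lose the weak early signal, making onset look late.

So I will model each pixel as nonnegative PpIX and photoproduct spectra plus b₀ + b₁(λ − 660)/60, and put no sign restriction on b₀ or b₁.

I also need a definition of detectable. Flushed skin absorbs more light, so a shared cutoff would mislead me. I will take the residual variance s² and design matrix A, form s²(AᵀA)⁻¹, and accept pixels whose PpIX amplitude is greater than its 99.99% confidence half-width. Then I can follow the accepted fraction over time against vehicle.

I have only reasoned out the downward bias. To size it, I will add known PpIX signals to vehicle spectra and refit with both backgrounds. I will also look for leftover curvature before adding any further terms.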